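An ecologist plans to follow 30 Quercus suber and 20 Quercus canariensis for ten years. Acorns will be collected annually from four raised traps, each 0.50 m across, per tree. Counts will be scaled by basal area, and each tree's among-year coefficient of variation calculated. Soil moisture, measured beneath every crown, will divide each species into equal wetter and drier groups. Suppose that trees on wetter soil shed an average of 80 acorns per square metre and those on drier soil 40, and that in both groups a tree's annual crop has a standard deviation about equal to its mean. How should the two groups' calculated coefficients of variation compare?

Your four traps cover about 0.79 square metres per tree, so an average year yields roughly 63 acorns on wetter soil and 31 on drier soil. The question is whether the smaller catch adds enough counting noise, including false zeros, to make drier trees look more variable.

With approximately Poisson sampling, the squared coefficient of variation equals the true squared value plus one divided by the mean count. A true value of 1 therefore becomes about 1.008 for wetter trees and 1.016 for drier trees. If crops are roughly exponentially distributed, empty traps would occur in about 2% and 3% of years, mostly when crops really are poor. Mean catches would need to fall to around five acorns to inflate the coefficient by 0.1. Clumped acorn fall would add noise, but even five times the Poisson variance would separate the groups by only about 0.04.

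Ten years is also a short record for skewed crops and tends to underestimate the coefficient slightly, but this affects both groups similarly. Individual estimates will scatter by roughly 0.25, giving an uncertainty of about 0.1 in the difference between groups of 10–15 trees, depending on how synchronously they fruit. Dividing by a fixed basal area leaves each tree's coefficient unchanged.

You should expect essentially equal coefficients in the wetter and drier groups of both species, around 0.9–1.0. The sampling excess in the drier group, roughly 0.01, is too small to produce a meaningful association with soil moisture.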